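Dear colleague,

A hasty reader, seeing petal cells change shape after days of a peroxide scavenger, would blame the loss of peroxide. But the scavenger, potassium iodide, also raises the superoxide signal, by an unknown mechanism. Either change could be responsible, so both oxidants must be measured.

Bafilomycin sets a similar trap. It is given to stop lysosomes digesting a protein, but long treatment can leave that protein in the Golgi, probably by stalling its exit, so delivery to lysosomes is underestimated. The mechanisms need not match for the pattern to hold: each reagent changes more than its user intends.

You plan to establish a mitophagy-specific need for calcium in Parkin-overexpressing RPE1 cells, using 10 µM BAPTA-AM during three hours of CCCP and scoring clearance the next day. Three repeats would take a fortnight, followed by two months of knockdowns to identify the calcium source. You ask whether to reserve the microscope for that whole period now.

Your calendar hangs on reading one drug's effect as one process's contribution. When a neighbouring process also shapes the outcome, the result cannot tell you which was hit. Your unmeasured superoxide, so to speak, is general autophagy. The Golgi case yields an underestimate, but yours would be an overestimate, because stalled autophagy also preserves mitochondria. You could spend two months pursuing a general disposal failure.

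In these cells 10 µM can suppress autophagic flux, whereas 5 µM still hinders mitophagy without measurably doing so. The evidence is slim, so put a dose pilot first. Try vehicle, 2.5, 5 and 10 µM, with and without CCCP. Blot LC3 from wells with and without 200 nM bafilomycin for two hours, and take the normalised LC3-II difference as flux. Book the long run once you have a dose that inhibits clearance while keeping flux near vehicle.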